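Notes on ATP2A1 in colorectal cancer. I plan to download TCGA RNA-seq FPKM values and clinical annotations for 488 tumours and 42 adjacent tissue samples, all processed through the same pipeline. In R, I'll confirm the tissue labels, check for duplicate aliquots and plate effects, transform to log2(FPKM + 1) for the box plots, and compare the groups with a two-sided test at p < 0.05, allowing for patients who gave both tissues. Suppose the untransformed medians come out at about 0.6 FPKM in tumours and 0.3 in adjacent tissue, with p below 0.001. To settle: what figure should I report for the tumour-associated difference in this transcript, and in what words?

FPKM scales read counts by transcript length and library size, so a ratio of FPKM values for one gene estimates its relative abundance. Adding 1 before taking logs is fine for plotting, but it compresses ratios when values are below 1. The plotted medians will be about 0.68 and 0.38, and back-transforming that gap gives only 1.23-fold. The fold change should therefore come from the untransformed medians: 0.6/0.3 = 2.

Could having 488 tumours against 42 adjacent samples create the difference? Sample size affects how precisely each median is estimated, but it does not systematically push either one up or down. The smaller group mainly sets the uncertainty, and 42 is a reasonable number, so I'll keep all the samples.

The figure to report is about twofold, worded as follows: "ATP2A1 transcript abundance was low in both groups, with a median approximately twofold higher in colorectal tumours than in adjacent tissue (0.6 versus 0.3 FPKM; n = 488 and 42; two-sided p < 0.001, accounting for patients who contributed both tissues)."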